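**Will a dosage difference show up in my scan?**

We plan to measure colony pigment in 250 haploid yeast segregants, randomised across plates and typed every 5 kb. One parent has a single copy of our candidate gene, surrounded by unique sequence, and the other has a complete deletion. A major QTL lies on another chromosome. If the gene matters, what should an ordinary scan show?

**Best answer**

Plate effects are the usual concern, but randomisation keeps them from systematically following genotype.

You are using markers to represent gene dosage, which can fail with tandem amplifications. Those can change size while their flanks stay the same, hiding an effect unless copies are counted in every offspring and tested within each major-QTL background. That requires an array to shrink or expand, however, and neither parent has one. Your segregants inherit either the lone gene or its absence, and close markers tell you which.

Expect a peak over the candidate if its average effect is large enough to detect with 250 segregants. Run the ordinary scan with the major QTL as a covariate, set the threshold by permutation, and report the haplotype effect with its confidence interval.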